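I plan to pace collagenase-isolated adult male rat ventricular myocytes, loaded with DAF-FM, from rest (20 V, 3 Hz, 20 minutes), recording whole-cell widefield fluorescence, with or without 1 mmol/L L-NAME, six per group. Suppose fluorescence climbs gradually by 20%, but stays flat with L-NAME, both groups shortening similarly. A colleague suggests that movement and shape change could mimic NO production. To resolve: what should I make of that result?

Your colleague has a reasonable starting point. DAF-FM is a single-wavelength dye, most easily interpreted in still cells whose thickness, position and dye content stay constant. Paced myocytes shorten and thicken, so their brightness can change without any NO. However, they conserve volume, and whole-cell widefield collection is fairly insensitive to dye redistribution. Motion should mainly give a ripple at 3 Hz, whereas DAF-FM reacts irreversibly and accumulates signal. A slow drift in diastolic length could produce a ramp, but it would have to give 20% in one group and nothing in the other. Your L-NAME cells shorten similarly and stay flat, which makes that very unlikely.

The method also assumes that illumination and the intracellular environment don't change the signal. Myocytes have plenty of mitochondrial autofluorescence, and pacing can shift their redox state and pH. But DAF-FM is fairly insensitive to physiological pH changes, and both groups get the same light and a similar workload, so these effects should appear with L-NAME too. Bleaching and dye leakage would tend to hide a rise.

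I would read the result as NO synthase-dependent NO production during pacing, with movement adequately controlled by your L-NAME group. Report the 20% as a rise in background-subtracted F/F₀, measured at diastole or averaged over beats, alongside the shortening data. It reflects cumulative NO-derived product, so it doesn't mean that NO concentration rose by 20%. Comparing the slope with the resting slope before stimulation will show how much pacing increased production.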